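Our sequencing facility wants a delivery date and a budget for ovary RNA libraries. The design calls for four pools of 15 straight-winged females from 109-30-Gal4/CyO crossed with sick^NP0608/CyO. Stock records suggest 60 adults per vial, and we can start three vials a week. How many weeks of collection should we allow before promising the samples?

The date depends on survival. Segregation produces driver/mutant, curly heterozygous and CyO/CyO zygotes at 1:2:1. Weighting these by viabilities v, 1 and 0 gives a straight-winged adult fraction f = v/(2 + v). Collecting 60 females from 90 daughters weekly takes 60/(90f) weeks, or two if v = 1.

However, 109-30-Gal4 disrupts *sickie* (*sick*) and fails to complement lethal sick^NP0608. Thus v and f are about zero, and no date is realistic. A pilot could reveal rare survivors, whose frequency is unreported. Budget instead for driver-directed *sick* RNAi, with driver-matched controls.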